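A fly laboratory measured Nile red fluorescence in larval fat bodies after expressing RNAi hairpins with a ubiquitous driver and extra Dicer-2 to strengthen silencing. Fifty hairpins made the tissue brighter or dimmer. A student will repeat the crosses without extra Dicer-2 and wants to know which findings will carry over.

1. Will every effect just shrink? Many should, but a few might reverse strongly, because partial and severe depletion, or silencing in different tissues, can have opposing outcomes. This expectation rests on limited worm evidence and needs checking in flies.

2. How would you recognize a reversal? Measure both backgrounds together, calculate log2(knockdown / own control), and independently repeat hairpins whose confidence intervals lie on opposite sides of zero.

3. How would you explain one? Weaken knockdown while keeping Dicer-2. If the direction flips, depth is likely responsible. Otherwise, compare tissue-specific drivers.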